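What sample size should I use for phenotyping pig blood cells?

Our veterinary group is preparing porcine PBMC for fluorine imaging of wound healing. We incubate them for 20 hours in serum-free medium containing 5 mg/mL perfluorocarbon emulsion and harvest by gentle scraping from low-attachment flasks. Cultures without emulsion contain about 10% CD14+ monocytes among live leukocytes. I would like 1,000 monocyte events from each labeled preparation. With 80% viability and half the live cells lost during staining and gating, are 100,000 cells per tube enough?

Best answer: Normally you would divide 1,000 by 10%, correct for losses and add a margin, but that assumes labeling leaves the cell mixture unchanged. In human PBMC, this treatment can reduce measured monocytes to roughly a tenth of the unlabeled frequency, despite low-attachment flasks, scraping and good viability. That would overwhelm your fourfold margin. The human evidence is limited and may not transfer to pigs, so use it only to size a pilot of your own.

1. Split PBMC from several pigs into labeled and unlabeled cultures. Match the medium, timing, harvest and any transport delay, and measure each animal's baseline in its unlabeled flask.

2. Work out what a similar drop would mean. Multiplying a 10% baseline by 0.06–0.12 gives 0.6–1.2%.

3. Size the first acquisition as target / (baseline fraction × 0.05). Here that is 1,000 / (0.10 × 0.05), or 200,000 live events.

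4. Correct for viability and handling. You need 200,000 / (0.80 × 0.50), or 500,000 cells per tube. Have the cytometer stop on the monocyte count if it can.

5. Assess recovery separately from viability and label uptake. Multiply each flask's live leukocyte yield by its monocyte fraction and compare the pairs.

6. Look at the harvested flasks under a microscope, rinse them with cold EDTA, and stain whatever comes off. Finding monocytes there supports adherence, although the rinse is not a proven fix.

7. Identify monocytes without CD14 as well. Human panels use CD33 or CD64 with HLA-DR, but you need markers validated for pigs. Preserved numbers with weak CD14 suggest marker loss. Neither explanation is settled.

8. For the main experiment, replace 0.05 with a value a little below your lowest labeled-to-unlabeled frequency ratio.

If monocytes really are being lost, longer acquisition will improve precision, but the cells you phenotype may not represent those you started with.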